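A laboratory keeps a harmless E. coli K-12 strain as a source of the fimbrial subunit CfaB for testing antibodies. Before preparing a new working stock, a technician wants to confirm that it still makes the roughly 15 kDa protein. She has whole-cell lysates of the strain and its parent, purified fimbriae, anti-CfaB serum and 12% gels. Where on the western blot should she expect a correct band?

A band's position depends on both the protein and the sample it travels with. Write the distance migrated by purified CfaB as d. Lysate can slow CfaB by some distance s, and any real change in the protein contributes a further lag p.

The test band therefore travels d − s − p. Its gap from the pure standard is s + p, so even correct protein, with p = 0, can sit high. Purified CfaB mixed into parent lysate travels d − s. The gap from that reference is p alone, which is what she wants to know.

For s to cancel, the lysates must match in growth conditions and cell equivalents, and for p to vanish, the standard must be mature and untagged. She should mix fimbriae into parent lysate before adding sample buffer, at about the test band's intensity. Her first gel should carry pure standard, this mixture, test lysate and plain parent side by side. A correct band aligns with the mixture and is absent from the parent.

The slowing is known from only one laboratory's gels, so she should estimate s and her tolerance by repeating the pure and mixed lanes.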